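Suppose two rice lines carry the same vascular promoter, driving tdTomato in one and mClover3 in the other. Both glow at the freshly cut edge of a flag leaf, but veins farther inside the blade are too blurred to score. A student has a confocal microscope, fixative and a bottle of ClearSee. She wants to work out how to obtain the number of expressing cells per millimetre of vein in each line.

A cell in a cleared leaf is counted only if enough of its fluorescence has survived preparation. At a given depth and microscope setting, we can write, roughly:

observed signal = living signal × fraction retained × fraction transmitted + background.

Clearing raises transmission, but retention depends on the protein and its fixation. A short fixation can therefore produce excellent transparency while pushing positive cells below detection, probably the faintest first.

It follows that identical handling need not make two reporters comparable. Each needs its own adequate preparation. Fixing for 1.5 hours serves tdTomato, mTurquoise2 and mKOκ, whereas mClover3 requires a scraped surface together with three hours. Restricted entry of fixative is a possible, unconfirmed reason. The remedy does not extend to mNeonGreen, which survives poorly even with scraping or overnight fixation and calls for live imaging or another reporter.

The student must first secure retention. She scrapes the adaxial face of the mClover3 blade two or three times with a sharp razor, keeping it wet and sparing the veins. She immediately cuts 5 mm pieces of each line into 4% formaldehyde, fresh from paraformaldehyde, containing 0.1% Silwet L-77. They stay under vacuum at room temperature for their respective times, even if they sink, with five cycles of release and reapplication at the outset and another every 15 minutes.

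She can then raise transmission. After two one-minute washes in phosphate-buffered saline, she rocks the pieces gently at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v), renewed every one to three days. This takes from four days for young blades to four weeks for old ones.

Finally, identically processed wild type supplies only the background term. Because the timings have only qualitative support, she checks retention before the main run by imaging live scraped, newly fixed and cleared parts of one positive leaf at equal depth and settings. Fading in shallow cells sends her back to scraping and fixation.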